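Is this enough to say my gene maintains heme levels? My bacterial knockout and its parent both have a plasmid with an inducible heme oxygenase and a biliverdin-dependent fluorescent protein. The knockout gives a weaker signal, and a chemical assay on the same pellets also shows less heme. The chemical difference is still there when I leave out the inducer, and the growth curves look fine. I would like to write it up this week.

Not yet. All you can write is that heme is lower in the knockout when both strains carry that plasmid.

Your no-inducer cultures may still make oxygenase, and a little heme destruction can affect a knockout differently from its parent without slowing growth. Your chemistry confirms what is in those pellets, but cannot tell you what would be there without the sensor. The knockout might actually have more.

Run both strains three ways at once: induced, uninduced and with empty vector. Keep medium, heme supply and harvest time identical. Assay heme per biomass and take knockout over parent for each. The empty-vector ratio answers your question. Subtract its log from the log of each sensor ratio, and get confidence intervals from biological replicates. A difference clearly away from zero means the construct changes the effect.

Check the empty-vector pellets with both pyridine hemochrome and porphyrin fluorescence, minus an unheated blank. If they conflict, the question stays open. A Western for tagged oxygenase can reveal leakage, though it won't prove causation.

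How often the direction flips is unknown, and yours may well hold.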